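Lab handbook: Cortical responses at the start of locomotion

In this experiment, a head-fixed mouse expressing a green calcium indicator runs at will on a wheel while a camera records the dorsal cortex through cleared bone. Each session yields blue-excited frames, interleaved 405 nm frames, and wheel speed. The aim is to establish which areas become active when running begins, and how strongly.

The skull is still in the light path. In this preparation, even calcium-insensitive GFP can brighten quickly at running onset and then slowly dim, and 405 nm correction may leave that pattern behind.

1. Image GFP-only mice with matching surgery, expression pattern, optics, and behavior. This matters most, because blood-related signals can reach a few percent, rivaling calcium responses.
2. Apply identical corrections to both groups and calculate ΔF/F = (F − F0)/F0, with F0 as baseline fluorescence. Compare regions at similar speeds, since the artifact depends on movement.
3. Inspect early and late GFP responses, because either can survive correction. If both are flat, keep your correction.
4. Subtract the GFP average from the indicator average, bootstrapping mice and then onsets. Accept only a clear excess, since brightness differences make subtraction approximate.
5. Replace the bone with glass where feasible. This largely removes the fast artifact but leaves the slow one.

The supporting evidence comes from one laboratory, so let your own controls establish the artifact's size.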